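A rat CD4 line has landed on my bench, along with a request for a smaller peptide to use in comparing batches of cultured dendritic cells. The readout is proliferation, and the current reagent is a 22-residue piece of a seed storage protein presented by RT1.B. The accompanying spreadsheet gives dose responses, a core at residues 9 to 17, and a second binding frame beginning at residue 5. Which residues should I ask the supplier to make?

Class II responses can depend severalfold on native residues beyond the two just before the core, and glycine spacers recover only part of that contribution. I'll therefore request residues 5 to 22, preserving four native flanking positions. That retains the second frame's anchor, but trimming it away could cost more than it saves. I'm borrowing a default from sparse mouse evidence, so I'll also titrate starts at 6 and 7 beside it and the parent, with ends otherwise identical. A shorter one qualifies only if repeated curves preserve both EC50 and peak proliferation.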